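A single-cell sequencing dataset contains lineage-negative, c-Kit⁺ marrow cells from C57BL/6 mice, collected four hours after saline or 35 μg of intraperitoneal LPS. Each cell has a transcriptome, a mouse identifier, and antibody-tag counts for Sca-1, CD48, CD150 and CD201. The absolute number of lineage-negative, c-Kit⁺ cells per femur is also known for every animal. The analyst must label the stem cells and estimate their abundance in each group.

Start with how a cell earns its label. Sequencing samples its molecules, so the chance of passing a marker threshold falls as expression falls. The expected number labeled is the number captured multiplied by that chance.

CD201 and its transcript, Procr, seem natural stem cell labels, but both drop steeply by four hours after LPS. If the chance of passing fell to a third of normal, two thirds of the stem cells would seem to vanish while remaining in the dataset. RNA and antibody tags would agree, because both reflect the same downregulation.

It follows that the label must exclude both measurements. Among these Lin⁻ c-Kit⁺ cells, select Sca-1⁺ CD48⁻ CD150⁺ cells by their tags, using identical thresholds across groups. That population appears numerically stable under these conditions. For each mouse, calculate:

Stem cells per femur = (labeled cells ÷ all cells passing quality control) × Lin⁻ c-Kit⁺ cells per femur.

Then present Procr and CD201 as responses within the labeled population.

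Support for that stability is narrow, so compare Sca-1 distributions. If they shift and totals change, recount without Sca-1 to look for progenitor contamination.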